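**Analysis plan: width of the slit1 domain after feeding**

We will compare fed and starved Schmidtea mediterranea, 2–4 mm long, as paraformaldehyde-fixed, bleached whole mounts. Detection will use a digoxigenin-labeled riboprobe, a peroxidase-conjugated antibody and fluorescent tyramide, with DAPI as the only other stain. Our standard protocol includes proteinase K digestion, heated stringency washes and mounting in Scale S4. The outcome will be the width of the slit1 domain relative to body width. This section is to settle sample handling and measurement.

We will keep the standard protocol. Its pretreatment and mountant would need changing if we were labeling by hybridization chain reaction (HCR). With that chemistry, in small, bleached worms of this species, Scale S4 abolishes the signal, the depigmentation solution DEEP-Clear S1 outperforms proteinase K, and washing at 23°C gives around three times the signal of washing at 37°C. Our only RNA label is deposited tyramide, which works with both proteinase K and Scale S4. There is no HCR signal in these samples to lose.

The work will proceed in this order.

1. Both groups will be killed, fixed and bleached on the same days with shared solutions, so that handling is not confounded with feeding.
2. All animals will receive our usual proteinase K digestion and post-fixation, timed identically.
3. We will hybridize the riboprobe and carry out the stringency washes at their customary temperatures. Each batch will contain the routine no-probe control.
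4. After blocking, antibody incubation and washing, we will develop the tyramide for the same time in every tube, counterstain with DAPI and mount in Scale S4.
5. Slides will be coded, and confocal stacks will be collected at one set of acquisition settings. Torn or folded animals will be excluded before the code is broken.
6. A blinded scorer will measure the slit1 domain and the body width at three predefined positions, using one thresholding rule throughout. The three ratios will be averaged to give one value per worm.
7. We will estimate the difference between fed and starved animals with a linear model that includes staining batch, and report it with a 95% confidence interval. The animal will be the unit of analysis.

Staining will begin with the existing reagents as soon as both groups are ready.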